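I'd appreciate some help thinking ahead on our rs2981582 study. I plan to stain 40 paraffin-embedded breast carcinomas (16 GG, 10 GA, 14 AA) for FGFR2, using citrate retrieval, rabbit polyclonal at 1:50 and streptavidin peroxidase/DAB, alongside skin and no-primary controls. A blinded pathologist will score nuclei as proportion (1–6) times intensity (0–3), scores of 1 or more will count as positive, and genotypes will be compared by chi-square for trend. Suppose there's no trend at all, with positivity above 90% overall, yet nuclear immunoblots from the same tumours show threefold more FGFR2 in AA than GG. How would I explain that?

Your score runs from 0 to 18, but a cutoff of 1 reduces it to whether any nuclei stain at all. A tumour with a few faint nuclei then counts the same as one stained strongly throughout. An immunoblot, within its linear range, measures how much protein is present.

The likeliest explanation is therefore a ceiling created by your threshold. Above 90% positivity, at most three of the 40 tumours are negative, leaving the trend test almost nothing to work with. GG tumours could all have detectable FGFR2 and AA tumours three times as much, and both would be called positive. The flat result would neither contradict the blots nor show that genotype has no effect.

Prespecify the full score as your outcome, compare it across GG, GA and AA with a Jonckheere–Terpstra test, and correlate it with the blot values. Avoid choosing a new cutoff after seeing which one separates the genotypes. Titrate the antibody beforehand too, because saturated DAB staining at 1:50 could flatten even the full scores.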